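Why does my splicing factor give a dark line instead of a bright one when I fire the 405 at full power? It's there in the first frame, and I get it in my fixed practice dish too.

That's almost certainly photobleaching. A fixed cell can't move protein out of a damage track, so a line that appears immediately in your fixed dish means the 405 is destroying the fluorophore along its path. Any real recruitment could be hidden underneath.

Turn the dose down and sensitize the DNA instead. Try 10 µM BrdU for about 24 hours, or Hoechst 33342 at around 1 µg/ml for 10 to 20 minutes if you want to try today. Run a series at roughly 5, 10, 25 and 50% power, keeping scan speed and iterations fixed, and take the lowest setting that reliably recruits a positive control such as tagged PARP1 or XRCC1. Staining for gamma-H2AX about ten minutes after irradiation also works. Collect five frames beforehand, then image every two to five seconds for three minutes and less often out to fifteen.

You may still get a dark line in live cells, because several RNA-processing factors really are excluded from damage sites, sometimes after brief recruitment. The timing separates the two. Bleaching is deepest immediately and usually fills in over seconds to a minute or so for a mobile splicing factor, whereas exclusion develops or persists over minutes. Shoot unsensitized live cells at the same settings for comparison, since they give you a similar bleach and recovery with much less damage. Measure the stripe relative to the whole nucleus after subtracting background, and normalize to the frames before the shot.

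If you can't get enough damage without bleaching, try a red or far-red label, checking it in a fixed dish first. Or fix at a few times after irradiation and stain for the factor alongside gamma-H2AX, since an antibody will still detect protein whose tag has been bleached.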